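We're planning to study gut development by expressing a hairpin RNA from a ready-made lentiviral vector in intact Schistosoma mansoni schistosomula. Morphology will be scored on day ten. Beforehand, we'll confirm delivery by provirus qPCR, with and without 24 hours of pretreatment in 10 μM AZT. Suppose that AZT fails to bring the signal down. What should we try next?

Before changing anything, consider that your check asks two questions at once: whether the vector works, and whether a drug can act inside a larva. Whenever an inhibitor has to negotiate an animal's surface and metabolism, its failure can masquerade as absence of the thing being inhibited. You might end up replacing a good vector, or discounting a real gut phenotype.

The outcome you describe is the one I'd expect even with integration, although the evidence comes from one laboratory. It is tempting to blame poor activation of AZT and move to nevirapine, which needs none. Yet 10–50 μM nevirapine also leaves roughly the untreated signal, as does a diketo acid integrase inhibitor at 100 μM. The worms may exclude or export these compounds, but that remains conjecture.

Your next move should therefore be a control applied to the vector before it meets the worm. Inactivate a matched portion of DNase-treated stock at 65°C for two hours, and measure early and late cDNA 24–48 hours after exposure. That group should be near background. Then sequence vector–genome junctions from the active group, keeping reads with the vector end and at least 30 uniquely mapped host bases. If heating abolishes the signal and authentic junctions appear, regard the larvae as transduced, and go on to measure knockdown.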